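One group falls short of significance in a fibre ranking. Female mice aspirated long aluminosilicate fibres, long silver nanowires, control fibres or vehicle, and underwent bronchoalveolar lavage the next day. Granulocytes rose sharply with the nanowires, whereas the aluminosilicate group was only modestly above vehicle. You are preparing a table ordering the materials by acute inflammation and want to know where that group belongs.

A lavage count includes only those cells that are loose and within reach of the saline. Long mineral fibres can produce aggregates, congestion and interstitial thickening that may keep cells in place, so your aluminosilicate could be the more damaging material.

To find out, repeat the dosing with animals reserved for histology in each group at the same next-day endpoint. If mice are scarce, consider tying off one lung for sections and lavaging the other with less fluid. Fill the unlavaged tissue with 10% formalin and prepare 4 μm haematoxylin and eosin sections from each lobe. With labels concealed and a scale agreed beforehand, score infiltrates, early granulomas and thickening.

Tabulate scores beside counts. Keep the order where they agree, but enter the aluminosilicate as tied or unresolved if its lesions are severe. Distrust the whole lavage ranking if the long-fibre control responds only in tissue. Review recovered volumes as well, although a normal return cannot exclude trapped cells. Reversals are sparsely documented and their cause is untested, so no multiplier can repair the counts.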